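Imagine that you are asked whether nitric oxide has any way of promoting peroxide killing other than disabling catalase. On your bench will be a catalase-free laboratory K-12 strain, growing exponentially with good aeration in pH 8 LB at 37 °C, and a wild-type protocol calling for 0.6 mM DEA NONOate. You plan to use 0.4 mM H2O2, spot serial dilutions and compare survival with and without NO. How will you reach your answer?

In cells without catalase, more donor can give you less killing. Between 0.2 and 0.75 mM peroxide, 0.06 mM donor sensitizes them, and ten times as much does not. Follow the wild-type protocol, then, and you will overlook a pathway.

Why is so little enough? In wild type, respiration stops completely at just 0.03 mM donor, whereas nearly full catalase inhibition takes about 0.6 mM. The pathway left in your mutant works through that respiratory block and the flavin reductase Fre. Why the large dose fails is a separate question, and an open one. Surplus NO may be protective, or something else in the donor solution may interfere.

So pick a peroxide level that stops growth but leaves the cells alive. Set up no donor, the protocol dose and one tenth of it, each with and without peroxide. Spot at 45 minutes. Multiply the surviving fractions for the separate agents, and ask whether the pair falls below that by more than your replicates scatter. When only the tenth does, treat the protocol dose as a false negative and work low.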